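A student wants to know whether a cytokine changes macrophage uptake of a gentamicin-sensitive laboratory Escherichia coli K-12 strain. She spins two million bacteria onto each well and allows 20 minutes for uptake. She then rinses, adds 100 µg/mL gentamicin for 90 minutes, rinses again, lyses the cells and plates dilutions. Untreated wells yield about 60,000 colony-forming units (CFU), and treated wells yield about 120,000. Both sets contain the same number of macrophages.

**1. What is the most important step in analyzing these counts?**

She should express each against its inoculum: percent recovery = 100 × recovered CFU / input CFU. That gives 3% without cytokine and 6% with it.

**2. When would such counts call for much more antibiotic, and do hers?**

More is needed when a brief exposure leaves enough external survivors to rival the internal count. Bordetella bronchiseptica, whose toxicity favors a 30-minute treatment, can require about 1 mg/mL, and its recovery may be only 0.01%. She is giving a sensitive enteric strain 90 minutes, which is what the conventional dose suits. Even if 0.1% survived and none rinsed away, those 2,000 CFU would be about 3% of her lower count. She can keep 100 µg/mL with her routine controls.

**3. Must she abandon centrifugation before drawing a conclusion?**

No. Spinning is harmful when cytotoxic bacteria rupture macrophages and let the drug inside, and K-12 is not such a strain. If independent repeats agree, she can report that the cytokine doubles the viable intracellular bacteria recovered.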